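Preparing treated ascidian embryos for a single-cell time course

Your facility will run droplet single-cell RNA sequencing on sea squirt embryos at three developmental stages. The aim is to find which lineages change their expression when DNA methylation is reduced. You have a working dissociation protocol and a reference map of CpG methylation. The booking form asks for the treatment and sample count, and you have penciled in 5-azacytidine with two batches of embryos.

Settle the treatment in whole embryos before booking, because single-cell expression profiles cannot establish that methylation fell. Cytidine analogs that work in mammals often disappoint in invertebrates. In Owenia, 5-azacytidine derails development with no detectable loss, decitabine prevents cleavage, and zebularine yields a decline of a few percent. All three are toxic to Nematostella embryos, in which the non-nucleoside inhibitor GSK-3484862 lowers methylation severalfold without obvious defects. These differences are unexplained, so check your own species and stages.

1. Divide at least three independent crosses among several inhibitors and matched solvent controls. Alongside your original candidate, include GSK-3484862 at about 5 µM and zebularine at 10, 25, 50 and 100 µM. Use the exposure period planned for the time course.
2. Record first cleavage, gastrulation, survival, size and larval structures. Tally arrested or disorganized embryos apart from those that are patterned but immature. Severe damage is not evidence of demethylation.
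3. Assay DNA by shallow enzymatic methyl sequencing with conversion controls. Calculate methylated CpG calls divided by all CpG calls. Control minus treated gives each cross's absolute loss, and dividing that by the control gives its relative loss. Report both.
4. Select the lowest dose that reduces methylation consistently and leaves gastrulation and the body plan intact. Accept a slight loss and imperfect larvae.
5. Replace the two penciled batches with about 8(s/d)² + 2 crosses, where d is the observed mean loss and s is the standard deviation of paired differences. If s equals d, that means ten. This gives 80% power for the methylation loss, without guaranteeing power for expression.
6. Reserve embryos before each dissociation to verify the global reduction. Analogs cause scattered loss, so significant differentially methylated regions may be absent.
7. Ask whether responding loci were methylated in controls, and suspect indirect or off-target effects if they were not. Quantify transposable elements too, separating intergenic copies from those inside genes.

An effective compound can still be toxic. Seek independent evidence, such as genetic disruption of DNMT1, before crediting a lineage's response to demethylation.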